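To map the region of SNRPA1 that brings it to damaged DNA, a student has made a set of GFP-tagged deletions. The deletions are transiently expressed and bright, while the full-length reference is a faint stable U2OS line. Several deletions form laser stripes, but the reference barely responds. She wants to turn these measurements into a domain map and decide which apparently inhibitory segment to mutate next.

Compare constructs at matched predamage brightness, with and without an hour of 50 μM DRB, before assigning domains. Below saturation, bound protein ∝ sites × affinity × free concentration. Dividing by total concentration gives enrichment ∝ sites × affinity × free fraction. At equal damage, therefore:

Enrichment ratio ≈ affinity ratio × free-fraction ratio.

Splicing may occupy most of the faint reference, whereas overexpression or defective spliceosome assembly leaves deletions free. If inhibiting transcription or raising expression reveals full-length recruitment, no inhibitory segment need exist. This explanation remains provisional, so compare mobilities by photobleaching.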